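A hurried microscopist, seeing vesicles stained by an antibody to all forms of a protein but not by one to its precursor, concludes that they hold the cleaved form. Yet the pattern also appears in cells without detectable cleaved protein, possibly because folding or a partner conceals the precursor's site.

Similarly, faintly stained HIV capsids in the nucleus seem to have disintegrated, when a host protein is coating them. In T cells, displacing the coat and extracting with methanol restores staining. In both cases, failure to bind is taken for absence.

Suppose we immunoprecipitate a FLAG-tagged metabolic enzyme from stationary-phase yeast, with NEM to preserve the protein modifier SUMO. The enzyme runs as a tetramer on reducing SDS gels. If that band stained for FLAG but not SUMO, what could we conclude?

This target is also probed with its partners attached, and partners can keep antibodies out. Neighbouring subunits correspond to the capsid's coat, and FLAG staining to the reassuring all-forms antibody. We could wrongly declare the enzyme unmodified.

Oligomers that withstand SDS can hide SUMO on a blot while other antibodies bind. The evidence comes from two animal kinases, so this enzyme needs testing. Incubate portions in reducing 2× SDS loading buffer, trying 5 to 60 minutes at 95°C, and probe the released monomers beside intact tetramer. A blank becomes informative only when monomer has replaced nearly all the tetramer and a SUMO-positive control is detected.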